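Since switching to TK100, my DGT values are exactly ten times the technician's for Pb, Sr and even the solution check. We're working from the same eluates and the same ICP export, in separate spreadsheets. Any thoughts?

An exact factor of ten across both elements and the check points to a spreadsheet entry. My best bet is the dilution factor or eluate volume, since these may have changed with the TK100 elution. One of you may be applying a tenfold dilution that the ICP export already includes, omitting one it doesn't, or using 1 mL where 10 mL was used.

Next is a unit slip in the diffusion layer thickness. Entering 0.94 mm in a formula expecting 0.094 cm makes the result ten times too high. After that, check the exponent on the diffusion coefficients, which should be of the order of 5 to 8 × 10⁻⁶ cm²/s at room temperature.

To find it, take the solution check and compare the mass on the gel in both sheets. If the masses differ, look at dilution and volume. If they agree, look at thickness, diffusion coefficient, area, time and output units. Failing that, calculate that row by hand as C = MΔg/(DAt), using ng, cm and seconds to get µg/L.

The check also tells you who is right, as the DGT value should be within about 10 to 15% of the directly measured solution concentration. Nothing needs rerunning. Correct the faulty sheet, revisit anything reported from it since the switch, and share one template with the units labelled.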